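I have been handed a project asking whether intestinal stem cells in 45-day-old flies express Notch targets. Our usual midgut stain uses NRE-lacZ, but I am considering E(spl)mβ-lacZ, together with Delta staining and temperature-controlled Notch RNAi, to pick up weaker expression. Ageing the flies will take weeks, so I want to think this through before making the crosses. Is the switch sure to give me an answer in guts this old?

No. In young, unchallenged females, mβ-lacZ reveals faint Notch-dependent expression in stem cells that NRE-lacZ leaves blank. Relying on NRE-lacZ there makes expressed targets look silent. I risk the same error in old guts, but the pattern may change with age, so I have to test it.

1. I will build the Notch comparison first, since a faint stain means little without it. I need mβ-lacZ flies with and without Notch RNAi, plus reporter-free flies.
2. For a young reference group, I will cross at 18°C and move 3- to 5-day-old adult females to 29°C for 7 days. The old group will age at 18°C before its shift, alongside controls with the same temperature history. I must verify knockdown at that age.
3. I will co-stain with anti-Delta (DSHB, 1:300) and anti-β-galactosidase (Cappel, 1:6,000). Because mβ-lacZ can label both stem cells and enteroblasts, I will identify stem cells by Delta, keeping ambiguous cells in old guts separate.
4. I will image age-matched reporter-free guts at identical settings and include stem cells with no bright neighbour to exclude spillover.
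5. I will ask whether knockdown removes the faint signal. Anything surviving effective knockdown cannot be read as Notch activity. Knockdown also produces stem cell-like tumours, so the compared cells differ in state and neighbours.
6. If old stem cells are blank, I will call them reporter-negative. Before claiming inactivity, I will examine an endogenous target, such as E(spl)mα or m3, with and without Notch.

Even a clean result will be qualitative. Faint staining might reflect steady low activity or earlier pulses preserved by long-lived β-galactosidase, so I cannot turn brightness into a measure of current signalling.

I will pilot the switch in young and old flies together, and report Notch-dependent expression only where knockdown removes the signal.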